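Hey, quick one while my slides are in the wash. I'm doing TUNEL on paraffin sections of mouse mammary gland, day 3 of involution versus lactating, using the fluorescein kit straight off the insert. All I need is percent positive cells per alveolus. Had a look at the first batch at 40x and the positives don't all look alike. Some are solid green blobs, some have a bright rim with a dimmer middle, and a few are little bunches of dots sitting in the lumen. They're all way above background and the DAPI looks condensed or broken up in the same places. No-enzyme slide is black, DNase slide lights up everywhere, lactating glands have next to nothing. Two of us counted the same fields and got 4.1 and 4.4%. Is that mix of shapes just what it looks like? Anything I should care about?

Yes, that mix is just what apoptosis looks like. The bright rims are chromatin condensed against the nuclear envelope, the solid blobs are pyknotic nuclei, and the bunches of dots are apoptotic bodies. Dying cells are shed into the lumen during involution, so that is where you'd expect them. Your controls are behaving, the DAPI agrees, and 4.1 versus 4.4% is good agreement for a believable day 3 figure.

The only thing to settle is a counting rule. Score all three shapes as positive, count each tight bunch of dots as one cell, and ignore isolated specks with no DAPI. I'd tally luminal positives separately from those in the alveolar wall, so you can report them either way without recounting. If you include them in the positives, include them in the total too.

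Pick fields on the DAPI channel so the green doesn't steer you, and keep the exposure the same throughout. Small alveoli give jumpy percentages, so also sum positives and total nuclei across alveoli for each animal, aiming for at least 1,000 nuclei, and use the mouse as your n.

Carry on with the protocol as it is, and keep the finished slides cold and dark until you've imaged them.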